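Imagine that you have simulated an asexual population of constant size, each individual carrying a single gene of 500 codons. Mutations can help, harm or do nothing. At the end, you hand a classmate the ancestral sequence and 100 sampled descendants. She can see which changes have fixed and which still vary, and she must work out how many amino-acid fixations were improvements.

She should take non-synonymous fixations and subtract synonymous fixations times a polymorphism ratio, non-synonymous over synonymous-plus-one. But which polymorphisms? Choosing 15–75% feels cautious. Yet sweeps here fix weakly harmful mutations too, and their trace lies above 75%. Cut it away, and she credits hitchhikers as improvements.

So she diagnoses first. If sweeps occur and rare variants have a clearly higher ratio than intermediate ones, she keeps everything unfixed from 15% up. If rival beneficial mutations crowd the top frequencies, she stops at 75%. If background selection rules, either answer may be far too low.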